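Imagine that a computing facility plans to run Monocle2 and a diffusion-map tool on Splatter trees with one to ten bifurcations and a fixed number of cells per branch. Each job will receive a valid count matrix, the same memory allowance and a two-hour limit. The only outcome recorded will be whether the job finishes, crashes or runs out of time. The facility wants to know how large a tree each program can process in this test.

With b bifurcations, a tree has 2b + 1 segments, so m cells per segment gives m(2b + 1) cells. Larger trees therefore demand more computation. Embedded Splatter segments can also lie close together, and accuracy rankings then need checking on a second simulator. Here, though, only completion is scored, and a wrongly joined tree still counts as a finished job. The ordinary calculation follows: at each b, divide completed runs by attempted runs. Report all ten sizes, and attribute crashes and timeouts to the implementation.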